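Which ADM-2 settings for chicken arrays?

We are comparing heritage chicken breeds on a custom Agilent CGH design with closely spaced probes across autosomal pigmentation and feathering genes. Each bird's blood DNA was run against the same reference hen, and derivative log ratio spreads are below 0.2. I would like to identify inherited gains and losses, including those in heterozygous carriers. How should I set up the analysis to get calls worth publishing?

Best answer: People generally choose a high threshold such as 8, which can sacrifice around half the genuine variants while barely improving precision. ADM-2 multiplies the average shift by roughly the square root of the probe count, so a broad ripple can beat a true three-probe deletion.

Use 6 instead, with GC correction and centralization but without Fuzzy Zero. Accept anything spanning two or more probes whose mean log2 ratio lies beyond ±0.3. Now do the real cleaning on individual probes: at least a third must hit +0.5 in a gain or −0.8 in a loss, and a three-probe call needs two. Heterozygous changes should approach +0.58 or −1, which ripples rarely do.

Have two people view every bird's profile, uncalled targets included, and verify what you publish by qPCR.

Support for these values is slim and comes from human samples. See how they treat your own small confirmed variants and known false calls, and loosen them if real ratios are compressed. They are unsuitable for mosaic or tumour material.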